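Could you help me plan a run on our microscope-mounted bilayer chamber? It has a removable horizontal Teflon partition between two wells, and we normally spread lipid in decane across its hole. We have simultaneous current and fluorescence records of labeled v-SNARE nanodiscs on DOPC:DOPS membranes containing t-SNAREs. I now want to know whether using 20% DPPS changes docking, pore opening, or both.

Your chamber shares the weakness of a painted cup: decane cannot dissolve enough DPPS to deliver it dependably. Staying with DOPS would tell you nothing about saturated chains, so load the partition from water.

1. Disperse 80:20 DOPC:DPPS in pure water to 30 mM total.
2. Blend 5 µL with 1 µL of t-SNARE liposomes, at about 400 µM lipid and 400 nM protein. You can skip fusing liposomes in later.
3. Cover the hole with this droplet and dry the partition flat under vacuum for an hour.
4. Assemble straight away and rehydrate by filling the trans well.
5. Apply enough pressure to that well to drive a little buffer through the lipid plug, then fill cis.
6. Close the hole with a fine brush wetted in lipid-free decane.
7. Flush cis, and require bilayer capacitance and a quiet current before introducing nanodiscs.

Your geometry needs its own validation, so begin with DOPS prepared this way and confirm normal pores. That also supplies your matched control. Some decane remains, and the final DPPS fraction should be reported as nominal.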